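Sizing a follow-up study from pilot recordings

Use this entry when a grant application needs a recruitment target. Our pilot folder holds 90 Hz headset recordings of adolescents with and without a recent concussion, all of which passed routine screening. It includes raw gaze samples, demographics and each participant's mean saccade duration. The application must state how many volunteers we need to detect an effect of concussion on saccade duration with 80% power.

Most people would put the pilot's group difference straight into a power calculator. However, tracking gaps can truncate saccades, so unequal loss can inflate that difference and leave the follow-up too small.

1. Calculate everyone's percentage of invalid samples and compare groups with a rank-sum test. Imbalance can matter even when most values are below 1%.
2. Plot duration against loss. The groups need overlapping loss, or no adjustment can separate the effects.
3. Fit `duration ~ group + age + sex`, then add continuous `percent_invalid`. Do this even if concussion symptoms cause the gaps, since clipped saccades misrepresent the eye's movement.
4. Report both group estimates and the loss slope with confidence intervals, so reviewers can distinguish shrinkage from imprecision.
5. For each fit, calculate `n per group ≈ 16 × (residual SD / difference)²`, assuming two-sided 5% significance. Halving the difference quadruples recruitment.
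6. Budget for the larger answer. If the difference fails adjustment, call it unresolved, because adjustment can also remove real effects. In that case, improve tracking and plan around the smallest clinically useful difference.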